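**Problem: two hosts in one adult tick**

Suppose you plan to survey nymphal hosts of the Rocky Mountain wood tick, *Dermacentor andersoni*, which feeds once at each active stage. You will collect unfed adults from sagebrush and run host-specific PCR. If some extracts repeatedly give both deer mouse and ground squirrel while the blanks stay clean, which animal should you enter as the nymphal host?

An unfed adult has two past meals, and in laboratory-reared, membrane-fed *Ixodes ricinus* the larval one is detectable in some adults. If that extends to wood ticks, both your signals could be real, and even single-host results could be larval. Findings differ among laboratories, so establish what your assay does.

**Screen.** Keep the mixed results. Compare how often repeatable pairs occur in adults, host-seeking nymphs and blanks. More pairs in adults points toward larval DNA persisting, but equal rates do not rule it out.

**Test.** Either way, obtain wood ticks fed on one known species as larvae and another as nymphs. Assay the adults, recently molted ones included, beside controls never exposed to the first species.

**Interpret.** Larval-host signal above controls means that stages cannot be assigned. Matching signal in controls requires fixing contamination or specificity, then retesting. Scant detection overall is inconclusive. Frequent nymphal-host signal with no larval-host signal supports assignment for the tested conditions.

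**Record.** Without that support, enter both animals, and all single hosts too, as meals from either the larval or the nymphal stage.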